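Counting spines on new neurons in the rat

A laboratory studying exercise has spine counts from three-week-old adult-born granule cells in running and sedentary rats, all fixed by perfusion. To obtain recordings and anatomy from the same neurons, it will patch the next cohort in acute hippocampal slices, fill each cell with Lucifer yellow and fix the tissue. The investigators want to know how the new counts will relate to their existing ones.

Even brilliantly filled immature granule cells can show little more than half the spine density found after perfusion. The extra spines that slicing produces in unpatched CA1 neurons are therefore a poor guide.

For a first estimate, multiply the perfused density, matched for cell age and dendritic layer, by 0.56. This factor rests on limited mouse evidence, so measure it in rats by dividing a pilot's mean filled density by the perfused mean. Because groups appear to fall proportionally, calculate the runner-to-sedentary ratio within each preparation and check that the ratios agree. Never pool the densities.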